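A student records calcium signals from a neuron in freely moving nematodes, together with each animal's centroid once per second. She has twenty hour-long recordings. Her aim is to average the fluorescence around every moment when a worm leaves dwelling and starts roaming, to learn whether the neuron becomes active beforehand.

**Why might a Gaussian hidden Markov model spoil her average?**
Single outliers, even after log transformation, can force switches. These false onsets dilute the real signal.

**What should she fit instead?**
She should use Student's t emissions (ν = 5), a shared covariance and a fixed switching probability near Δt/τ. This caps each frame's influence. She should start at τ = 86,400 s and check whether varying it moves the onsets.

**Which inputs should she use?**
She needs asinh-transformed speed and acceleration, which correlate during dwelling, and a reversal flag replacing noisy turning angle.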